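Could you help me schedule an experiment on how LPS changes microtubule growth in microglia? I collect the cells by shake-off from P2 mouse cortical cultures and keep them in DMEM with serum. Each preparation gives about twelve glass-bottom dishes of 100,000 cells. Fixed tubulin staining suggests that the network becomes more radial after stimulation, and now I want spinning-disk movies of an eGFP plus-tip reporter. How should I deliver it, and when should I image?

The customary plan is to transfect mRNA, or to buy a microglia-evolved capsid and wait five to seven days. Its flaw is that resistance to AAV depends on the capsid and the cells' setting. Cultures like yours are readily transduced by standard AAV-DJ and express within two days, so a week is about three times too long.

1. Order your plus-tip-binding peptide fused to eGFP as single-stranded AAV-DJ with a CBh promoter. You do not need self-complementary packaging.
2. Seed onto collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. If you plate on Monday, finish by Friday.
3. On Tuesday, add 5 × 10^4 vector genomes per cell. The volume is cell number times that dose divided by titer, so each dish needs 5 µL of a stock at 10^12 genomes/mL.
4. On Thursday, record five-minute movies. Expect dim, uniform expression, which is good for tracking, and resist adding virus just for brightness.
5. In parallel dishes, measure Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Virus alone should give no detectable increase, although this panel could miss an interferon response.
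6. Confirm that transduced cells react to 5 µg/mL LPS. Growth should turn more outward in about an hour, and track numbers should peak at around four hours, so book the microscope to cover both.

The support for this recipe comes from one laboratory, and experience elsewhere is mixed. Before the main experiment, and with each new lot, try one third of the dose, the full dose and triple the dose. Count fluorescent cells and adopt the lowest dose that gives discrete, trackable comets. Consider mRNA or a specialized capsid if that pilot fails, or if you move to slices, live animals, or adult, human or serum-free cultures.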